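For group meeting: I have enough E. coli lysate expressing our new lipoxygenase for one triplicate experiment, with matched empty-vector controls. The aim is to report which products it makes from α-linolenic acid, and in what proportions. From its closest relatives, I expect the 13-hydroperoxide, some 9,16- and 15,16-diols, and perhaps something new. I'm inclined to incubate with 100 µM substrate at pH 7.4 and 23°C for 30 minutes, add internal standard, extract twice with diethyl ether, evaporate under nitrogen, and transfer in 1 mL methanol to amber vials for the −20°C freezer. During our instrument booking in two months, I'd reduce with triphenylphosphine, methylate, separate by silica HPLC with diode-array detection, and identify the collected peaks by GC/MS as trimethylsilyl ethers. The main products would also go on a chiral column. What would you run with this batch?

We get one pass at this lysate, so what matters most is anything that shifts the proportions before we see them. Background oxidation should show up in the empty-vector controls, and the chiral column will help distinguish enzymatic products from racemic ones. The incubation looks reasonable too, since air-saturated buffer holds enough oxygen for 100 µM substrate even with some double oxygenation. The expected diols hint at an allylic epoxide, so what would happen if some were still there when we added methanol? Methanol is a nucleophile, and it would have two months to open the ring. Whether any epoxide lasts that far cannot be settled on paper. Limited experimental evidence indicates that some can outlast a neutral incubation and ether extraction, turning up after storage as a 1:1 pair of 9-methoxy-16-hydroxy compounds. The amount for our enzyme is unknown, but these artifacts would look enzyme-dependent and could easily become our "something new."

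We'll therefore keep the triplicates and controls, extract with minimal acid exposure, remove water, and evaporate without heat. The extracts will go into dry acetonitrile under argon at −80°C, with methanol contact kept brief at methylation. Since that storage is a reasoned precaution without a guarantee, we'll compare it with one small aliquot frozen in methanol. If GC/MS finds the methoxy pair there alone, we'll report it as solvent-derived and credit it to epoxide formation.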